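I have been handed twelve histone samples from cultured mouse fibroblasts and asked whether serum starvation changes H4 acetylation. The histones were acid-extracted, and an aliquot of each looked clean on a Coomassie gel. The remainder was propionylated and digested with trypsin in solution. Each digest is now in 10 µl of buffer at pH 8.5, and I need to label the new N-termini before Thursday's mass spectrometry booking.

Do these need more phenyl isocyanate (PIC) than usual? The standard recipe leaves an appreciable fraction unlabeled when peptides have been extracted from a gel. For those, I would add 3 µl of fresh 5% stock and allow 90 minutes. Here, though, the gel was only a purity check on a separate aliquot. My material is a clean solution digest, so I have no reason to strengthen the reaction. I will add the usual 3 µl of fresh 1% PIC in acetonitrile in the fume hood, incubate for 60 minutes at 37 °C, then acidify and desalt.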